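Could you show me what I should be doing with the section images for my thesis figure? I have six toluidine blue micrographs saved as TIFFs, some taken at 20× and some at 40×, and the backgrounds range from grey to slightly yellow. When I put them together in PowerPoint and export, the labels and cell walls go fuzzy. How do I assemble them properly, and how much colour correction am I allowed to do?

Prepare the images in Fiji and assemble them in Inkscape, both free. The fuzziness almost certainly comes from PowerPoint compressing pictures and exporting slides at low resolution, so start again from copies of the original TIFFs.

In Fiji, calibrate each image with Analyze > Set Scale, using the metadata or a stage micrometer photographed with the same objective and camera. Add bars with Analyze > Tools > Scale Bar. Mixing 20× and 40× is fine provided each panel has its own bar, though panels being compared directly are best shown at the same scale.

You can correct white balance and make modest linear brightness and contrast changes across a whole image. Measure an empty area of slide, then use Image > Adjust > Color Balance to lower each channel's maximum until that area reads about 240 in red, green and blue. Different casts need different corrections, so aim for the same background in all six. Don't paint out debris, adjust selected regions or lose faint detail, and leave hue and saturation alone, because toluidine blue's colours carry information about wall chemistry. If you're comparing staining intensity, rephotograph everything with fixed lamp, exposure and white balance settings. Save as TIFF or PNG.

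Set the Inkscape page to your text width, usually about 160 mm, and import the panels in two columns of three, each 79 mm wide with 2 mm gaps. Each needs at least 930 or so original pixels across for 300 dpi. Lock the proportions when resizing, and add letters and arrows here, in 10 to 12 point Arial. Save as PDF for LaTeX, or export a 600 dpi PNG for Word. Tick "Do not compress images in file" in Word's advanced options before inserting it, or the blur may return.

Keep the originals, give the bar lengths in the legend, and state in your methods that white balance and brightness were adjusted across whole images.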